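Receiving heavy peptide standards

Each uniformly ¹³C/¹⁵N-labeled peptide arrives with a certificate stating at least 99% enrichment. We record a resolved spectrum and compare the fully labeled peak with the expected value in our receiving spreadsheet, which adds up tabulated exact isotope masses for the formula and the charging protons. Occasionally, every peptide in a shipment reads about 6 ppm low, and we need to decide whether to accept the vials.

1. Keep the expected values. They would be suspect if they came from MATLAB's isotopicdist with only its abundances raised to nearly 100%, which can shift peptide peaks by over 5 ppm. Ours are direct sums of exact masses, so that error cannot occur.
2. Run calibrant and recalibrate, because a shared ppm offset from sound reference values points to the instrument.
3. Measure the peptides again and accept those within the instrument's specification. Query any others with the supplier, since drift no longer explains them.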